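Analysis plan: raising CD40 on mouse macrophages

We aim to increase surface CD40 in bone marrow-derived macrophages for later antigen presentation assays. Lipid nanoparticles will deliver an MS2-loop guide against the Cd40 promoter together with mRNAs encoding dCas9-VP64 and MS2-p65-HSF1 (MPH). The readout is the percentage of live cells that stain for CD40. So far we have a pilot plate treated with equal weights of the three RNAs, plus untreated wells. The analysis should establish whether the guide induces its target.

The pilot will be classed as inconclusive. Surplus MPH can switch on a promoter without a targeting guide, and untreated wells cannot measure that contribution.

The primary endpoint will be specific activation, defined as percent CD40-positive with the Cd40 guide minus percent positive with a scrambled MS2-loop guide at the same MPH dose.

The ratio will be fixed before the guide is assessed. Our starting point is 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide, or about 80, 0.6 and 100 ng per 100,000 cells. Its support is limited and comes from human T cells, so background must be measured in macrophages. With each RNA packaged separately, MPH alone will vary from 100 to 0.1 ng, plus zero, with both guides at every level.

We will select the smallest MPH amount giving nearly maximal specific activation with scrambled wells close to untreated. We will then co-encapsulate at that ratio and titrate total dose, retaining the scrambled arm. Rising background will prompt a reduction in MPH and an MPH-only test.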